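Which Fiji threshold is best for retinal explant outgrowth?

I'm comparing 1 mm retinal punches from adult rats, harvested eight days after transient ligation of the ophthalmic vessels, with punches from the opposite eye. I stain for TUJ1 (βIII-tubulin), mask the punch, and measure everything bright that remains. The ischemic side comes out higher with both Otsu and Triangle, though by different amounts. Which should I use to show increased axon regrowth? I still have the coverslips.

Neither threshold can tell you that the bright material is axons. TUJ1 also labels some of the Müller cells and astrocytes that move out of a punch, and more move out following ischemia. You could get your result with identical axon growth on both sides.

Go back to the coverslips and add anti-GFAP and DAPI. Blind the filenames, enlarge each punch outline by 200 µm, and count crossings around the entire outline. Include only thin, continuous fibers that are TUJ1-positive and GFAP-negative. Don't simply subtract one channel from the other, because real axons run along glial processes. Check those spots in confocal slices. Average five to eight or so attached punches per eye and run a paired comparison.

You can also audit your existing result by sorting the signal into axons, glia, and unclear material. An axonal increase is credible if it holds with the unclear material both in and out, and the counts agree. If the coverslips won't restain, give provisional counts of traceable fibers and say that the larger area could come from axons, glia, or both.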